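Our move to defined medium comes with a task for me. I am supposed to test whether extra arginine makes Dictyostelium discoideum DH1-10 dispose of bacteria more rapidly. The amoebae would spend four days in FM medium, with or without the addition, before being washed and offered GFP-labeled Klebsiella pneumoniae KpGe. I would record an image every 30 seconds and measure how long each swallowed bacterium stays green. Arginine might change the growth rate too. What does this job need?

First I need to know how much room there is to speed up. If untreated cells finish within a handful of frames, I could miss a real improvement.

When DH1-10 is grown in HL5 to 2–5 × 10⁶ cells/mL, KpGe fluorescence has a half-life of around fifteen minutes after ingestion, well beyond the few minutes expected from sparse cultures. I can't assume that carries over to FM. If it does, unequal growth could masquerade as an arginine effect, so I'll adjust seeding and record matching harvest counts.

My pilot will use untreated FM cultures near 7 × 10⁵ and 3 × 10⁶/mL, imaged on the same day with equal amoeba numbers and a shared bacterial suspension. I'll time about 30 bacteria from each, count meals per amoeba, and do it all twice.

Slow sparse cells would settle the matter in their favor. I'll go dense only if that alone gives a slow baseline with uptake intact. Otherwise I'll try faster imaging and more events in sparse cultures, with both treatments at that density.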